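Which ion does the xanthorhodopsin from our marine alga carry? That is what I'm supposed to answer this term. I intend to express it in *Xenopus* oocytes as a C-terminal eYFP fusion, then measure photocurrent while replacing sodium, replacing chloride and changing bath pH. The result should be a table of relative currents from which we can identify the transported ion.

Every entry in that table will be divided by the current in standard solution, so I need a solid current before changing any ions. My intended fusion might not supply one. In oocytes, a direct C-terminal tag leaves the diatom pump FcR1 with little or no photocurrent. How widely that applies among rhodopsins is an open question, but if it applies here, I'd be calculating ratios of noise.

I'll begin with unmodified protein as a baseline. I won't be discouraged by silence, because unmodified FcR1 gives only occasional currents of a few nanoamperes or less, most likely because little reaches the surface.

If the responses are unreliable, I'll shorten the native N terminus, using FcR1's 27-residue trim as a guide. In front I'll put rat gastric H+/K+-ATPase β-subunit residues 1–105 and then *Coccomyxa subellipsoidea* rhodopsin residues 1–10. That β-subunit piece improves membrane delivery of trimmed FcR1.

With this leader held constant, I'll build three versions. One has no tag, and one has eYFP attached directly. The third continues from the rhodopsin into the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal. The trafficking signal brings back current in eYFP-tagged FcR1, and this full arrangement works best for it.

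All three go into one batch of oocytes, with an established pump as a control, so that batch differences can't masquerade as construct differences. I'll inject 30 ng of cRNA, supply the necessary all-trans-retinal at 1 µM, and record after two to three days. I'll start near 530 nm, which suits FcR1, and adjust for my protein. I'll credit the insert only if it repeatedly gives more current than the direct fusion.

Three silent versions beside a working control would send me to a surface-expression check or a different assay, with selectivity still unanswered. If the direct fusion responds well, I'll do the substitutions with it. If it alone fails, I'll run the whole series on the stronger of the other two.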